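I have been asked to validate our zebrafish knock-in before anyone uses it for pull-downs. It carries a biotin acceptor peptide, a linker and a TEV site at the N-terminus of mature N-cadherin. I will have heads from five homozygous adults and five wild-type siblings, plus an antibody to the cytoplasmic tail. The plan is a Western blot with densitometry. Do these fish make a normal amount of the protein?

Before I trust band intensity, I need to know that the tag leaves it alone. In mouse brain, GluA2 with a similar insert looks smeared and depleted, yet returns to wild-type strength once the tag is cut off. The mechanism is unknown, and I can't assume that a fish cadherin will do the same, so I'll check.

My antibody binds the part that survives cutting. I'll lyse without SDS, heat or iodoacetamide to keep TEV active, then divide every lysate, siblings included, between protease and vehicle. My pilot will use one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. I want one band near native size, no tag signal and unchanged wild type.

Then I'll denature, blot all four conditions together within the linear range, and normalize each whole band region to loading. If cutting shifts the knock-in/wild-type ratio beyond replicate scatter, digestion becomes routine. A ratio that stays low will need independent confirmation. The abundance I report will come from the cut samples.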